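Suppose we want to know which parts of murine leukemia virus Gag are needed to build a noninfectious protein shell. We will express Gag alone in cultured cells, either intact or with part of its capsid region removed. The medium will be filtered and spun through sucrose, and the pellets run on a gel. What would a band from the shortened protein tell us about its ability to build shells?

A band requires Gag to leave cells, pass the filter and sediment. None of these steps requires a proper shell, so the band cannot establish one. Indeed, in HEK293T cells, HIV-1 Gag lacking its capsid N-terminal domain gives a band while the cells show dense membrane patches and no recognizable particles. The murine mutant therefore needs its own evidence of shape. Examine thin sections of producer cells by electron microscopy, beside intact Gag. Image the pellets too before claiming that no particles are released. Call the region dispensable only if spherical buds and free particles accompany the band.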